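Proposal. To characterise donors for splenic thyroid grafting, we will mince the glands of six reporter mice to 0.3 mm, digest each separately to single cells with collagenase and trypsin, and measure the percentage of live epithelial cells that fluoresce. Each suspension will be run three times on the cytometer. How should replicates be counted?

Review. Pooling is the usual worry with such tiny glands, but each is processed separately here.

The fine mince caught my attention, since cutting organised tissue small sacrifices much of its architecture. That is probably why 0.2 mm thyroid grafts can fail in the spleen where 0.7 mm ones survive, although reports conflict and grafters should test it for themselves. The harm depends on needing whole follicles and their vessels afterwards.

This protocol takes them apart on purpose. For enzymatic dissociation, fine mincing is textbook practice because it lets the enzymes in. Keep the 0.3 mm mince, average the three runs for each gland, and report the mean and spread with six mice as the replicates.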